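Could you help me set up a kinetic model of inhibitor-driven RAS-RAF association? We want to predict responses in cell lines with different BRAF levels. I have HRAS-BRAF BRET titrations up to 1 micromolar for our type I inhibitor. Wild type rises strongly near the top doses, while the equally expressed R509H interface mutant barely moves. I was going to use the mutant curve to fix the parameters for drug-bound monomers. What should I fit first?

Hold off fitting until you know that the mutant is drug-bound. R509H can reduce type I affinity around fivefold, and your wild type only responds near the top of the range. Your model could mistake low occupancy for unresponsive monomers, distorting every prediction about BRAF abundance.

1. Measure your inhibitor against both purified kinase domains by tracer displacement. Obtain the tracer Kd for each, avoid ligand depletion, and use Ki = IC50 / (1 + [tracer]/Kd). Don't substitute my rough figure, which has thin support across compounds.

2. Raise your top dose by at least any Ki ratio you find, solubility permitting.

3. Run BRAF-BRAF BRET across that range to learn whether the mutant stays monomeric. Compare both assays' EC50 ratios and raw amplitudes with the binding change.

Use the mutant for monomer parameters only if dimers are absent and binding is preserved, or both proteins are demonstrably saturated in cells. Otherwise, build models with and without a dimer requirement, present both predictions, and say that these data cannot choose between them.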